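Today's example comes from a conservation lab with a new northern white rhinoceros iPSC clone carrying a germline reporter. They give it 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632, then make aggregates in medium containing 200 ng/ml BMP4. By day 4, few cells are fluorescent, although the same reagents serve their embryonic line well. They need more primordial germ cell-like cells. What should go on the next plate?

Above all, a fully replicated set of aggregates with no added BMP4. You may want to raise the dose, since germ cell specification depends on BMP. But these cells have already had BMP4 with a WNT agonist, and in some lines a second helping suppresses induction. Zero could be your production condition.

So hold preinduction constant and compare 0, 10, 50 and 200 ng/ml, at 6,000 cells per well. Be ready for a curve that falls from the very start.

Now, where do you draw the gate? On undifferentiated cells and cells without the reporter. Call the BMP4-free aggregates your negative control and you may gate away your best population.

On day 4, multiply the positive fraction by live cells per aggregate, and choose on both that yield and the percentage. Check sorted cells for SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2.

Perhaps the first day supplies all the added BMP they need. That is unproven, and evidence for the effect itself is thin, so titrate every clone.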